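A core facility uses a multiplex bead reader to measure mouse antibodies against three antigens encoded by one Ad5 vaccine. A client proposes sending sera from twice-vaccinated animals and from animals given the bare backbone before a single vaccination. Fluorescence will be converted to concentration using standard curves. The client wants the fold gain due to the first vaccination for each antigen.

Start with what produces each concentration. A mouse given buffer and then vaccine makes an amount S. Earlier backbone exposure multiplies this by v, and including antigen in that earlier injection multiplies it again by p. The geometric means are therefore S for buffer-first mice, Sv for backbone-first mice and Svp for twice-vaccinated mice.

The total gain from priming is vp, but the client's ratio is Svp/Sv = p. Ad5 immunity usually diminishes or erases antibody and CD8 responses to encoded antigens, so v is generally below one, and the ratio exaggerates the gain by 1/v. Standard curves cannot correct this.

Request a buffer-first group on the same schedule. Divide the twice-vaccinated mean by its mean to obtain vp, and divide the backbone-first mean by it to obtain v. Calculate two-sided intervals on logs, checking quantification limits.

Labs report conflicting outcomes, so measure v for every antigen, and separately for T cells and protection. For antibodies it can exceed one, as with fiber-displayed epitopes or the unexplained Friend virus case.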